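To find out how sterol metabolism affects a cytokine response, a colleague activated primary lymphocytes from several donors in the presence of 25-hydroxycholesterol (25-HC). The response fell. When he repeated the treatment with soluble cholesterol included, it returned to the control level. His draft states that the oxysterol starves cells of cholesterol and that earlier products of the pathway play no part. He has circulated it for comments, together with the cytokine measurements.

Both claims depend on synthesis having stayed repressed in the rescued cultures, and the draft never checks this. Feedback regulation makes it seem a safe assumption, but soluble cholesterol can restore the very SREBP-2 targets that 25-HC turns down. If the inhibition has been lifted, even a perfect rescue cannot exclude intermediates.

The essential revision is to give each donor's cells vehicle, 25-HC, cholesterol alone and both compounds, then measure the cytokine alongside LDLR, HMGCS1, FDFT1 and DHCR7 mRNA. For each gene, he should take ΔCt as target Ct minus reference Ct and divide 2^(−ΔCt) by its value in that donor's vehicle culture.

The doubly treated sample decides the wording. A restored response with low transcripts points to probable bypass. A restored response with restored transcripts fits cholesterol supply, restarted synthesis or neutralisation of 25-HC. He could then write only that cholesterol counteracted the oxysterol and that the response tracked biosynthetic gene expression.

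Three further experiments would narrow things down. First, he should inhibit the pathway another way, using an atorvastatin titration around 5 µM with and without 250 µM mevalonate. A statin effect reversed by mevalonate argues that pathway activity matters. Mevalonate need not reverse 25-HC, which also represses later enzymes. Second, he should probe the side branches by asking whether prenyltransferase inhibitors copy the statin and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol overcomes it. Third, he should assay cellular cholesterol before using the word "starves", remembering that a total can hide changes in individual membranes.

The discussion should treat dependence on flux as a hypothesis until there is isotope tracing, and allow that external lipid supply may contribute. Why cholesterol restores the transcripts is unknown, so the four-way comparison needs repeating whenever he changes the formulation, cell type or culture length.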